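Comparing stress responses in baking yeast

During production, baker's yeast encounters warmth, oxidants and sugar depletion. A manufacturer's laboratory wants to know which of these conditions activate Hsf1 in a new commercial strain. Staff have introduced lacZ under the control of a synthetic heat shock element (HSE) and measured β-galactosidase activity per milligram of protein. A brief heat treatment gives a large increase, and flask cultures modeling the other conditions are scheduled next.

A reporter must be qualified separately for each stress. Among reporters that respond well to heat, HSE-lacZ can favor peroxide over glucose starvation, whereas tagged Hsp26 and Btn2 can favor starvation over peroxide. A screen with one type followed by compulsory confirmation with the other may therefore reject both conditions.

1. Alongside the lacZ strain, construct separate strains with HSP26 and BTN2 tagged with GFP at their own loci. Quantify the fusions by immunoblot relative to actin.
2. Expose exponential cultures of all three to every condition at several doses and times. Give mock cultures the same medium transfers.
3. Calculate fold induction as treated signal divided by mock signal, and retain for each condition the reporters that respond reproducibly.
4. Accept induction of any reporter as a candidate. If none responds, record that activation was not detected.
5. Test Hsf1 dependence by mutating the responding promoter's HSEs, since native genes also receive input from factors such as Msn2.

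These preferences rest on limited evidence and vary among laboratories. For a commercial strain, establish them directly through steps 2 and 3.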